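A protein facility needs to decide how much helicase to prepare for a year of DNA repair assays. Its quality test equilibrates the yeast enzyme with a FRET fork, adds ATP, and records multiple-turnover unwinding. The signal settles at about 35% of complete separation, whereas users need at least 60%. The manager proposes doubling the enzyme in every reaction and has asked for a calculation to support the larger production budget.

Measure the yield with enzyme preincubated in ATP before budgeting for more protein.

The reason follows from how the requirement is calculated. A signal S gives the unwound fraction F = (S − Sfork)/(Sopen − Sfork), using intact and fully separated standards. Its plateau P depends on enzyme concentration E, but potentially also on mixing order m. The required concentration E* is the smallest E for which P(E, m) ≥ 0.60. For N reactions of volume V, the protein needed is N × V × E*. Any yield lost through m therefore inflates the budget, and adding DNA first can sacrifice roughly half.

To isolate m, hold enzyme for five minutes either with the fork or with ATP and magnesium, then supply the missing component. Keep temperature and final composition identical, and compare plateaus. The benefit has been shown for just one enzyme, so it must be measured here.

Titrate enzyme under the better order to find E*, since yield need not scale with concentration. If the orders agree, check reannealing, inactivation and ATP supply before increasing production.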